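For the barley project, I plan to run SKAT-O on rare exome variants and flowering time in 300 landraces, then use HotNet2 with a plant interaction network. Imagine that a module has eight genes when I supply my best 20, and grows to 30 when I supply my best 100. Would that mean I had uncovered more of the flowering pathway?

Growth alone wouldn't tell me. In simulated human exomes, heating 100 genes makes most reported genes false, so that is a risk to test in barley. Holding my top 20 and my edge-threshold rule constant, I'll reassign the other 80 scores several times to random genes with similar numbers of partners. If the substitutes appear about equally often, the growth looks like noise. Unless the originals clearly win, I'll heat only genes below a 0.5 false discovery rate, or the top 20 if fewer pass, using −log p.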